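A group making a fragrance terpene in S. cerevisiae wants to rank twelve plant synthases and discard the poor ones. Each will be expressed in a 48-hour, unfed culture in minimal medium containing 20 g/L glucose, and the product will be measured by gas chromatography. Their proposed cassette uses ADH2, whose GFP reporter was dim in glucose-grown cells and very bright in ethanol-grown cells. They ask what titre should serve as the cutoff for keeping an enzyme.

A titre depends on both an enzyme's activity and the amount made. If expression is very low, even good synthases can fall below detection, and no cutoff will separate them from bad ones.

The amount made is the synthesis rate summed over time, and that rate depends on both transcript supply and the capacity to translate it. Cells raised on ethanol have ADH2 active throughout growth. In a glucose batch it is released only as glucose runs out, when protein synthesis may be limited. That explanation is uncertain, but the shortfall can be roughly thirtyfold. The cassette must therefore be chosen from a time course of the batch itself.

1. Because output must build before harvest, start with promoters that rise across the shift. SSA1 peaks near 48 hours and is the first choice here. HXT7 peaks near 24 hours, and ADH2 serves only for comparison.

2. Because gene dosage also affects output, integrate each GFP fusion at the same locus with the same terminator. Add TEF1 and GFP-free controls.

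3. Because physiology matters, use the screening medium buffered with 100 mM MES. Sample early, roughly every four hours around the shift, and until harvest, locating the shift by glucose and ethanol assays.

4. Because larger cells fluoresce more, measure 5,000 to 10,000 freshly sampled cells and compute N = FL / sqrt(FSC × SSC) from mean fluorescence, forward scatter and side scatter. Express this as 100 × (N / Nref − 1), with Nref from the parallel GFP-free control.

5. Because product requires enzyme, demand high absolute late expression as well as low early expression. Remember that GFP persists after transcription stops.

6. Because SSA1 is supported only by limited reporter evidence and responds to stress, test the best two promoters with a synthase known to work. Compare early leakage, growth and titre.

The group can then screen all twelve behind the winner and set the cutoff relative to that working synthase.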